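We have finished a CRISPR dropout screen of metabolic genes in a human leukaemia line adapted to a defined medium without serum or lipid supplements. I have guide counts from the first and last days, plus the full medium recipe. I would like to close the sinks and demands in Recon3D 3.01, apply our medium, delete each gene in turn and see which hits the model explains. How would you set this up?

Dropout data arise when a knockout grows more slowly than its neighbours, so your comparison needs an unedited model that grows on the same nutrients. Yours will give zero growth before any deletion. Its biomass lipids depend on the placeholders Rtotal, Rtotal2 and Rtotal3, which it cannot make from real fatty acids. The default triglyceride sink conceals this by running as a source, and leaving it open could make lipid synthesis genes look dispensable.

Keep it shut and add three cytosolic reactions:

- Palmitoyl-CoA + stearoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Maximise a temporary demand for each donor, choosing an octadecadienoyl isomer the model can produce, as human cells cannot make linoleate. Remove those demands and confirm phospholipid synthesis and growth. With every uptake closed, the model should yield neither ATP nor carbon.

Then run the deletions. The equal donor shares are an assumption, and losing any one donor disables the pool, so treat predicted hits in fatty acid synthesis cautiously and check them against your guide counts.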